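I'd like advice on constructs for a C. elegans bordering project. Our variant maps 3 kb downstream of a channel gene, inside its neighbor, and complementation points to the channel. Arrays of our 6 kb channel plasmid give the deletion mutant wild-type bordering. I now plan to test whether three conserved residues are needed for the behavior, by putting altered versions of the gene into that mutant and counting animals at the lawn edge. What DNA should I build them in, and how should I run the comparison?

Build all three changes in your 6 kb plasmid. Larger clones become worth the effort when a compact construct fails even though the genetics supports the gene. That happens with exp-1 social behavior, where the variant also lies in a downstream neighbor and a 70 kb mixture of two fosmids rescues although neither is effective alone. Your plasmid already restores the behavior you intend to measure, so it supplies what this experiment needs.

1. Introduce each substitution separately, leaving the promoter, introns and downstream sequence unchanged. Sequence each whole plasmid so that a stray mutation cannot account for a loss of activity.
2. Prepare the unaltered plasmid and the three variants at the concentration you normally use for rescue. Keep the co-injection marker and total DNA the same, and include a mix containing only marker and filler.
3. Inject the deletion mutant and establish at least three independent lines for each mix, since arrays vary in copy number and expression.
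4. Grow the animals together under the same conditions, and assay young adults on lawns of the same age. Include wild type and siblings that have lost the array.
5. Score the fraction at the border without knowing which construct is on the plate, and repeat on separate days. Compare each variant with the unaltered plasmid, treating independent lines as the replicates.
6. Read rescue as showing that the altered channel can support the behavior when expressed from an array. If a variant consistently fails while the unaltered plasmid works, check protein abundance and localization before attributing the defect to channel activity.

The position of your mapped variant changes none of these steps. A variant outside a gene does not mean that a short transgene will fail, and you are asking about protein residues in a construct that works. Go ahead with the mutagenesis on the plasmid you have.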